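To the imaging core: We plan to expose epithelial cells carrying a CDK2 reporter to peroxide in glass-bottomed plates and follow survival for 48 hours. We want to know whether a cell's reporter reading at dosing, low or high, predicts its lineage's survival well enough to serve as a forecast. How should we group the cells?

Any group defined at the outset may come to contain members that behave differently, and averaging them mutes a strong effect. In sequence-learning tasks, for instance, averaging a whole block probably understates the initial slowing, because people adapt partway through.

Here, peroxide may push cycling cells into quiescence, improving their group's survival and disguising any protection that quiescence gives. But you are asking what the starting reading predicts. Later switching belongs to the outcome being forecast, so it can't make that answer wrong.

Use two groups, CDK2-low and CDK2-high at dosing. Count each starting cell as one lineage, ending when its last member dies, and compare Kaplan–Meier curves. Report the gap as the predictive value of the starting state.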